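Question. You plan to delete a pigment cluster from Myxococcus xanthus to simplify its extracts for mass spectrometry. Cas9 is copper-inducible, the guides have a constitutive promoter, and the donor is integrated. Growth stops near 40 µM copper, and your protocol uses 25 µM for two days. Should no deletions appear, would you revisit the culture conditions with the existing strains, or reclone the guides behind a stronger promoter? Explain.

Model answer. The protocol asks for a yes or no at a single, low input. Since candidates differ in how much input they need, such tests misclassify weak activity as absence. For example, a bacterium making a little β-lactamase inhibitor may fail to sensitise a resistant lawn to the standard penicillin dose, yet succeed at ten times that dose.

Here copper is the input and the guides are the candidates. Mild induction probably leaves Cas9 limiting, so usable guides can score zero. Making more guide RNA would not relieve that shortage, and the recloning could be wasted.

I would therefore keep the strains and change the induction. The 40 µM figure describes tolerance of continuous Cas9 expression. Cells can survive several times as much for one generation, and the Cas9-free parent tolerates about 500 µM.

After 48 hours of uninduced growth with selection, I would wash the cells and give 200 µM copper for four hours, omitting selection for any marker lost on repair. They would recover in inducer-free soft agar for five to seven days. Not every guide will respond, but before dismissing one I would screen 300 colonies, which gives a 95% chance of finding a deletion present at 1%.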